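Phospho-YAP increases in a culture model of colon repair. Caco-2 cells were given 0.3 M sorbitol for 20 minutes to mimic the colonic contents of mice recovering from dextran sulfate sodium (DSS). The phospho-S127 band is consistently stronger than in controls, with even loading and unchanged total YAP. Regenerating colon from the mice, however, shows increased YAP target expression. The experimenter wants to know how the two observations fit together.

The usual approach borrows 0.2 to 0.5 M sorbitol from stress protocols, which wrongly assumes that strong and mild stress push YAP the same way. At 0.2 M and above, LATS increases inhibitory phosphorylation. Near 0.1 M, OXSR1 restrains the Hippo kinases, so phosphorylation decreases and target expression increases. Your blot may be accurate for a stress much harsher than the colon's.

1. Work out the relevant dose. Added sorbitol in mM roughly equals injured minus uninjured osmolality in mOsm/kg. Early regeneration after DSS brings a rise of about 100, so use 0.1 M. For another injury model, take osmometer readings at several stages.

2. Repeat the treatment. Dissolve sorbitol to 1 M in medium and add 222 µL to a well holding 2 mL. Add the same volume of plain medium to controls, and lyse after 20 minutes.

3. Read the response. Normalize phospho-S127 and phospho-S381 to total YAP, expecting both to decline. Confirm increased CTGF and CYR61 transcripts in separate wells. Nuclear staining alone can mislead, because NLK can drive brief nuclear entry at high doses. If the effect is weak, add replicates and keep the dose unchanged.

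4. Find the turning point. Run 0, 0.05, 0.1, 0.2 and 0.4 M at equal density and exposure, then vary time separately. The top dose should increase phosphorylation. The crossover probably falls between 0.1 and 0.2 M but remains unmapped.

5. Test the mechanism. Knocking out OXSR1 should eliminate both the decline and the gene induction. Knocking down NLK should leave the decline intact.

Support for the mild response is limited to transformed lines, and other labs' findings are mixed, so let step 4 decide whether it holds in your Caco-2 cells. Repeat that step for primary epithelium, other solutes or longer treatments. Even if culture and tissue then agree, the link between luminal osmolality and YAP activation in animals remains correlative.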